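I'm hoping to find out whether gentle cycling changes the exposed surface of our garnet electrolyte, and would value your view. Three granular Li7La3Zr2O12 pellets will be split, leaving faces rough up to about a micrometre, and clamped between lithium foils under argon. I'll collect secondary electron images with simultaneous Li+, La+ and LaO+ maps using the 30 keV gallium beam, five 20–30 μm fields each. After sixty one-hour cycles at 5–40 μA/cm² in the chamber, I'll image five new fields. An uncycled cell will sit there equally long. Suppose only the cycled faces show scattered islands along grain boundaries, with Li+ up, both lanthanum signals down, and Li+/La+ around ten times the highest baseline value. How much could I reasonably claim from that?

Let's follow a lithium ion near the split face. During transfer and sixty hours of waiting, it may meet traces of water or carbon dioxide and join a surface film. But its counterpart in the uncycled cell waits equally long and forms no islands, so ageing alone is a poor explanation. Because we image new fields, it also has no earlier gallium raster to respond to.

Now we put it on a tilted facet, where its chance of being sputtered and collected changes. Could roughness fake an island? Geometry mostly moves lithium and lanthanum signals together. It can shift their ratio somewhat, but our baseline fields already sample that roughness, and we need ten times their highest ratio, only after cycling. Tilt is very unlikely to supply that.

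Under current, our ion shuttles through the garnet and may meet an electron at a grain boundary. Deposited there, it covers the lanthanum beneath, raising Li+ while lowering both La+ and LaO+, as observed. It then waits again and may react with residual gas before we look.

We can reasonably claim that cycling produces lithium-rich islands along grain boundaries on the exposed face, consistent with plating. These maps don't distinguish metal from oxide, hydroxide or carbonate, or establish filaments through the bulk.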